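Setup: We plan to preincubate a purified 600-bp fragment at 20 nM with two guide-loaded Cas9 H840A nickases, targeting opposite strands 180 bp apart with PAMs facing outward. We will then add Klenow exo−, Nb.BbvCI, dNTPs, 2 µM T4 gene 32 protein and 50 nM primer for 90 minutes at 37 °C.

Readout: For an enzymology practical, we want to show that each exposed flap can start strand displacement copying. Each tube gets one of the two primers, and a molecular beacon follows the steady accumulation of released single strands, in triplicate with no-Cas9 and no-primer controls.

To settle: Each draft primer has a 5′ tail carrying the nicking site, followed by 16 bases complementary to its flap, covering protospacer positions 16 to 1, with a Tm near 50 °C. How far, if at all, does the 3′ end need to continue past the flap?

H840A cuts the displaced strand between protospacer positions 17 and 18, leaving a flap whose free 3′ end is at position 17. Our primer anneals with its own 3′ end at position 1, pointing into the duplex between the two sites. Klenow exo− can displace that duplex, helped by gene 32 protein, and a Tm near 50 °C should give adequate annealing at 37 °C. Extra bases beyond the flap would have to compete with an already paired strand, so they offer little.

A longer primer might matter if we needed repeated priming for exponential amplification. With one primer per tube, however, it only has to be extended once, after which nicking and copying repeat from the same template. The second Cas9 could stall the polymerase, but that should still release a strand that a beacon directed between the sites can detect.

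The other end of the annealed region matters more. Nb.BbvCI needs a double-stranded site, so the flap must itself be extended across the primer's tail. Our drafts stop pairing at position 16, leaving the last base of an intact flap opposite whichever tail base comes next. One primer might match by chance while the other leaves a mismatch that Klenow exo− cannot remove. Cas9 sometimes trims the flap, which could rescue it, but we would risk calling one flap poor because of our tail sequence.

Each primer is also complementary to its own guide RNA, since the guide and flap share a sequence. Spare guide could therefore soak up much of our 50 nM primer, and unequally if the two nickases were loaded differently. Neither control would expose that, because both are expected to stay dark, and a longer 3′ end would not prevent it.

We can be fairly confident that the 3′ end needs no bases past the flap, so we should leave it at position 1. We should add the complement of position 17 where the tail joins each primer, and keep each loaded nickase near the 20 nM target concentration with no excess guide.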